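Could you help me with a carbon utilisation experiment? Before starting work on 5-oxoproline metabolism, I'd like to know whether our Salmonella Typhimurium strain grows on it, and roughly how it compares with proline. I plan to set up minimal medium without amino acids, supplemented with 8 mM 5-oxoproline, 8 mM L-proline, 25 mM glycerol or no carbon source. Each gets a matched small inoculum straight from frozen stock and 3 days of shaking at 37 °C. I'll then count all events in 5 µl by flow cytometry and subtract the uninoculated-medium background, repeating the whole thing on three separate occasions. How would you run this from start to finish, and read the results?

Counts well above the no-carbon culture would indicate growth on that substrate. The cytometer will include dead cells, but with a small inoculum, those cells had to grow on the substrate first. Debris would need to rival the cells in number to distort a rough comparison, which is unlikely after three days, when most Salmonella remain intact.

Prepare the media with ammonium as the nitrogen source, match their pH and filter them. Dilute one stock suspension to roughly 10,000 cells per ml in each, keeping cryoprotectant carryover minimal, and shake alongside uninoculated blanks. On day three, vortex, dilute in filtered buffer into the instrument's linear range and count 5 µl at fixed settings. Subtract equally diluted blanks, correct for dilution and plot all three repeats.

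Glycerol should grow well, and no carbon sets the baseline. Both test compounds have five carbons, so their ratio above baseline compares cell yield directly, though not growth rate. If 5-oxoproline consistently gives severalfold more events than no carbon, your strain grows on it.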